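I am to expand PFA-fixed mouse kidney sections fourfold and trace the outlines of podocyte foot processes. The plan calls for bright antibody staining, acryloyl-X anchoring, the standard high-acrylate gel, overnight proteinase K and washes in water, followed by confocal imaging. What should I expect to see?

We will be cutting up the material that holds the label, and any fragment without its own tether can wash away. That is why I would leave out softening when measuring dye in brain at twofold. There, lightly anchored sections in a high-acrylamide, low-acrylate gel can double intact after three 1-hour water washes, although labs differ and a test section is needed.

But this job calls for fourfold expansion of a tissue full of tough basement membranes. Left intact, it would resist the gel and tear. These are the conditions that softening was designed for, and bright antibody staining ordinarily survives well enough for tracing. I expect dimmer, better separated outlines, and I will digest and expand as written.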